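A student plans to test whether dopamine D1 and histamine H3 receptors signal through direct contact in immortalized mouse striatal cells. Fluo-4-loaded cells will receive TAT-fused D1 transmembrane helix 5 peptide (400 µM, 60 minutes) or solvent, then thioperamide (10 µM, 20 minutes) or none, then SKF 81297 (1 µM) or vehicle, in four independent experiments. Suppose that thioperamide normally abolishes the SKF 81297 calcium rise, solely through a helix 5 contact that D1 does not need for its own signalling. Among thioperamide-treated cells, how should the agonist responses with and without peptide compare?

If the peptide only competed for the helix 5 contact, it would free D1 from H3 and restore the calcium rise despite thioperamide. That requires intact cells, so could the peptide disturb membranes regardless of its sequence?

At this dose, it very probably would. A cationic TAT tag joined to a hydrophobic helix is strongly membrane-active. Such peptides are normally used at a few micromolar, and 400 µM is roughly a hundred times higher. An hour's exposure is likely to cause aggregation and permeabilization, letting calcium in and Fluo-4 out before the agonist arrives. Solvent controls share none of this damage, and four repeats would simply reproduce it.

The student should titrate in the low micromolar range, include a non-interacting TAT-helix control, and confirm dye retention and a normal SKF 81297 response with peptide alone.

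As planned, a clean rescue is unlikely. Cells without peptide should show no response because of thioperamide, while peptide-treated cells will probably show an abnormal baseline and little or no interpretable response because they are damaged.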